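A little N-ethylmaleimide, added to a cell extract to trap free cysteine, also captures cysteine that was reversibly bound to pyruvate. The "free" figure therefore comes out too high. The general point is that an assay which merges two sources cannot tell you the size of either.

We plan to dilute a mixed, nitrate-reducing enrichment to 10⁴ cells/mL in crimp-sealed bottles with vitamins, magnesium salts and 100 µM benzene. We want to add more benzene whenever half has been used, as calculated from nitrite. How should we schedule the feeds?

This schedule treats a common product as the record of one reaction, so any other reaction making it will exaggerate progress.

- Trapped cysteine corresponds to total nitrite.
- Free cysteine corresponds to nitrite from benzene oxidation.
- Bound cysteine corresponds to nitrite from other donors, although here organisms supply the excess, so changing the assay reagent won't help.

The first feed could land on an untouched dose.

Freshly diluted cultures can grow and accumulate approximately 0.5 mM nitrite before attacking benzene, apparently because other members use the vitamins. Nitrite then rises more slowly during degradation. While it is still climbing steadily, assume that little benzene has gone. Check each bottle by gas chromatography, and feed only when its measured benzene has halved, allowing for losses from uninoculated controls.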